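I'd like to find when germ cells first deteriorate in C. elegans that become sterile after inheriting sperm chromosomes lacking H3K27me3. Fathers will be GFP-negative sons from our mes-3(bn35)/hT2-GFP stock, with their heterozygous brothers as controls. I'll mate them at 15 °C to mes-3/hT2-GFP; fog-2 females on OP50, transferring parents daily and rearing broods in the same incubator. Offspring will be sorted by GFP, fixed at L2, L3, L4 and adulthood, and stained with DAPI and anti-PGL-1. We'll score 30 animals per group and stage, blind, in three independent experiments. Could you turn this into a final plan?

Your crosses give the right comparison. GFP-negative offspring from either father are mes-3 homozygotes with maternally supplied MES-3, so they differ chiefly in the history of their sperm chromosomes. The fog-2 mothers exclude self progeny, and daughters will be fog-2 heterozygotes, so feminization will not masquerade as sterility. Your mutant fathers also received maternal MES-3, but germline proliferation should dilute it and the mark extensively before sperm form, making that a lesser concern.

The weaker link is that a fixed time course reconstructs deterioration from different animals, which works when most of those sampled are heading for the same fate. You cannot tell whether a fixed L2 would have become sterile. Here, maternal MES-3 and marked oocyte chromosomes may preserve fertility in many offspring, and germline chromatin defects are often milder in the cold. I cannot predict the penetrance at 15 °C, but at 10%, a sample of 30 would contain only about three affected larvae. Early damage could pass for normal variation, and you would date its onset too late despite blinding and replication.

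Since the mother's contribution may decide penetrance, does her feminizing mutation do more than prevent selfing? General principles go no further than raising that question. What has been found experimentally is that mes-3/+; fem-2(ts) mothers give mostly sterile daughters from unmarked sperm at 15 °C, and that other maternal backgrounds may lose the effect. The evidence for that dependence is limited, so test it directly.

Make mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C, as the source of mothers and both kinds of father. Put L4 hermaphrodites at 24 °C a generation ahead and choose GFP-positive daughters that produce no self-progeny. Cross these and your fog-2 females in parallel, mating and rearing at 15 °C, and score adult sterility separately by GFP class. If only the fog-2 broods stay fertile, suspect the mothers' background first.

Once the fem-2 cross gives high sterility with largely fertile controls, use it for your blinded time course, taking onset as the earliest reproducible change in hermaphrodite germ cell number, nuclei or PGL-1.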